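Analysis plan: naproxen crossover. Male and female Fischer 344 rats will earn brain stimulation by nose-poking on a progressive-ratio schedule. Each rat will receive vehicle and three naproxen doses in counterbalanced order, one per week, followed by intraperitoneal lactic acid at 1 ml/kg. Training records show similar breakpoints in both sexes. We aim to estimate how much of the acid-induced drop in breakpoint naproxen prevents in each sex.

Each breakpoint reflects the drug, acid sensitivity, and any lingering depression. In frequency-rate testing, females of this strain need roughly 1.8% acid to match males at 5.4%, a concentration that can leave females impaired two weeks later, spoiling a crossover.

That evidence is thin and laboratories disagree, so we will pilot ascending concentrations within each sex on our schedule, avoiding 5.4% in females. We will select concentrations giving similar, partial breakpoint reductions and retest only rats back at their original baselines. Because sex may then be confounded with concentration, we will analyze the sexes separately.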